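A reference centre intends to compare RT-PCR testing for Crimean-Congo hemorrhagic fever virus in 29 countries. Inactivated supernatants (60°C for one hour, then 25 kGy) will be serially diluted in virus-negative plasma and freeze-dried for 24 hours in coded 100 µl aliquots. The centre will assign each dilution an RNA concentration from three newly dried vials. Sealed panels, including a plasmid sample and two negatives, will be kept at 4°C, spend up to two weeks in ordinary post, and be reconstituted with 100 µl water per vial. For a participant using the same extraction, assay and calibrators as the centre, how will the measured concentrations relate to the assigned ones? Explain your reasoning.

Quantitative RT-PCR responds to the number of extractable copies of a short, intact target sequence. It needs neither infectious virus nor a complete genome. Heating and irradiation may damage some RNA, and drying may lose some more, but the centre assigns its values after all three steps. Those losses are therefore already included, and adding 100 µl of water restores the original volume.

The main remaining difference is that the centre measures newly dried vials, while the participant receives stored and posted ones. Degradation in between would lower the readings and could make a sound assay appear insensitive. However, both ribonuclease activity and hydrolysis are greatly slowed in a sealed, dry plasma matrix, and occasional breaks usually miss an amplicon of roughly 100 to 200 bases. Half the targets would have to disappear to shift the result by one cycle, and 90% to shift it by one log. Losses large enough to change the interpretation are unlikely after refrigeration and two weeks in the post, unless a seal fails or the vials meet prolonged severe heat. A panel posted out and back would document this.

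Plasmid carry-over could supply signal even where viral RNA was absent, since the assay also amplifies DNA. Separate sealed vials and normal PCR handling make this an occasional accident, with no reason to expect a systematic bias. It would tend to show as positive negatives or a flattening of the dilution series.

With the same extraction, assay and calibrators, the participant should obtain concentrations close to the assigned ones, roughly within two- to threefold, with the dilution steps preserved and no substantial downward shift. Dilutions near the detection limit will scatter more and may occasionally be missed because so few copies enter each reaction. The two negatives should remain negative.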